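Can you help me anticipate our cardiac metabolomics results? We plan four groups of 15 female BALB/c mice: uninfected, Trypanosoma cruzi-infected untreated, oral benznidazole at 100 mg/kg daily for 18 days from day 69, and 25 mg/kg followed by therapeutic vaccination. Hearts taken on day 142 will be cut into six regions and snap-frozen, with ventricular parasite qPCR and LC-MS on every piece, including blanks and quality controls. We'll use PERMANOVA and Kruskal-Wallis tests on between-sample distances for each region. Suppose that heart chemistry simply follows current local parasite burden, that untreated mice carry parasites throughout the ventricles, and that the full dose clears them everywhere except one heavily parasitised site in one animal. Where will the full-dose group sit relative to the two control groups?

The detail that stands out is the one heavily parasitised site surviving the full dose. If chemistry follows current local burden, that piece will look infected, perhaps more so than a typical untreated piece. The question is whether it can move its whole group.

It is one of 90 pieces from the full-dose mice. Because you analyse each region separately, it is absent from five comparisons and is one of 15 samples in the sixth. Under your assumption of a local effect, even the other pieces from that heart will look uninfected. In the affected region, a sample with a typical infected profile would pull the group centroid roughly a fifteenth of the way towards the untreated mice. A more extreme profile would pull it further, but would also increase the within-group variation, and a lone outlier carries its influence into whichever group it joins during permutation. It is therefore very unlikely to make PERMANOVA separate treated from uninfected mice. Likewise, it contributes only 15 of the 225 distances between those two groups, so their median and overall ranks will shift little. Keep it in the analysis, where its qPCR value should explain its position.

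Everywhere else, treated tissue has no parasites, just like uninfected tissue. Real hearts can retain metabolic changes from earlier inflammation or fibrosis, but your supposition excludes those, and dosing ends about eight weeks before sampling.

The full-dose group should therefore overlap the uninfected controls and sit apart from the untreated infected mice throughout the ventricles, with one stray point lying towards or beyond the untreated cluster in one region. Its distances to uninfected samples should be about the same as the distances among uninfected samples themselves. Any atrial regions should also resemble uninfected tissue, separating from untreated mice to the extent that those mice carry parasites there.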